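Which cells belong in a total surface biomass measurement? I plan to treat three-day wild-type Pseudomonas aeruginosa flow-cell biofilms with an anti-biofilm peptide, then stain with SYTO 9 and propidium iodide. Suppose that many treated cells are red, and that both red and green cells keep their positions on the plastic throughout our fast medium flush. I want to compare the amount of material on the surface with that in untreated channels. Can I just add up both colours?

Yes, count both, taking care to count overlapping signal only once.

Scoring everything becomes doubtful when you don't know whether it is attached. That happens with mutants unable to make (p)ppGpp, which leave residual aggregates in three-day flow cells. Those might be loose cells or fragile biofilm, so one watches for drift and compares mutant and parent before and after the same flush.

In your case the cells hold their positions through a fast flush, which already answers the attachment question. Their colour doesn't alter that. Propidium iodide reports damaged membranes, and peptide-treated P. aeruginosa can stain as dead while remaining bound. Dropping the red cells would make killing look like removal.

The ordinary procedure is enough:

1. Stain treated and untreated channels alike, using SYTO 9 and propidium iodide at 1:5, with the same incubation in the dark.
2. Keep your routine flush the same in every channel, and note its duration and rate in ml/h.
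3. Choose several fields per channel by a fixed rule, away from the inlet, outlet and side walls.
4. Acquire z-stacks from the plastic to above the tallest structure. Use the same settings throughout and avoid saturating either colour.
5. Threshold each colour consistently, then merge the masks so that a voxel counts if it is green, red or both.
6. Multiply the number of occupied voxels by the voxel volume and divide by the field area. This gives biovolume in cubic micrometres per square micrometre.
7. Average the fields within each channel, and use independently grown channels as replicates.
8. Divide treated biovolume by untreated biovolume. Separately, calculate the red share of each total to describe membrane damage.

Report the combined red and green volume as surface biomass, with the dead-staining fraction beside it.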